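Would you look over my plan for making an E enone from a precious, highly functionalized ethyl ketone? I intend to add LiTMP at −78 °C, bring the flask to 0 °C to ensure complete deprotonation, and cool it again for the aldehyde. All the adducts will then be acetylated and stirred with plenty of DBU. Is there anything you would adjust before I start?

Drop the warm-up to 0 °C. With ketones like yours, exceeding −30 °C during enolization can give only about 3:1 E/Z after elimination, and you cannot count on cooling again or adding more DBU to rescue it.

Stir with 2 equivalents of LiTMP for half an hour at −78 °C. Using an internal thermometer, allow 20 minutes at no more than −50 °C, then add the aldehyde back at −78 °C. Substrates may differ, so first take a little material through to the enone and check its crude isomer ratio by NMR.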